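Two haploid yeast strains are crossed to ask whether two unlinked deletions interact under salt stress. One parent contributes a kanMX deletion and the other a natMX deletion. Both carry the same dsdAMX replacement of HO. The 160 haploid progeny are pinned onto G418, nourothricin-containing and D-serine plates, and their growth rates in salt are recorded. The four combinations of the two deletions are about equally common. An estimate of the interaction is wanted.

The estimate follows from how strains enter their classes. Meiosis assigns alleles, plates report them, and each class mean averages the strains given that label. When a segregating deletion is followed by D-serine growth, the labels can be wrong often enough to blend the classes, and that locus needs molecular confirmation. Here, however, both parents have dsdAMX at HO. Every spore inherits it, so the D-serine plate decides nobody's class. Only the two antibiotic markers sort the progeny, and their plate calls can be used in the ordinary way.

Let m be the mean log growth rate with neither deletion. One deletion adds a, the other adds b, and having both adds a further amount I. The four means are then m, m + a, m + b and m + a + b + I. Eliminating m, a and b gives:

I = double mutant − first single mutant − second single mutant + neither.

Regress log growth rate on the two plate genotypes, coded 0 or 1, and their product. Report the product's coefficient and its confidence interval.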